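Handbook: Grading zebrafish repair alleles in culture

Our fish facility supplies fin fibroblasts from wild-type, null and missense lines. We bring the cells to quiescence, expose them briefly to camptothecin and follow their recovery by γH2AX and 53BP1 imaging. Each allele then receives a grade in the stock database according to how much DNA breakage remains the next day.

Assign grades from neutral comets on every line, including any whose nuclei look clean.

1. Give priority to alleles with vanishing foci. The two markers report a shared pathway and may switch off in one genotype despite remaining breaks, inverting the grades.
2. Titrate the drug to produce visible, unsaturated tails, because mammalian doses may not transfer.
3. Prepare comets and coverslips before exposure, at washout and 24 hours later, with vehicle controls. Using one dose keeps the readouts comparable.
4. Electrophorese embedded, lysed cells for one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Log apoptotic-looking comets separately, as their fragmentation may reflect death.
5. Grade by treated minus control mean tail moment at 24 hours, across at least three independent experiments. Record its ratio to the washout value, and allow ties so that noise does not set grades.
6. Verify mismatches by premature chromosome condensation. The evidence behind this precaution is slim and may not apply to fish, so confirm it locally.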